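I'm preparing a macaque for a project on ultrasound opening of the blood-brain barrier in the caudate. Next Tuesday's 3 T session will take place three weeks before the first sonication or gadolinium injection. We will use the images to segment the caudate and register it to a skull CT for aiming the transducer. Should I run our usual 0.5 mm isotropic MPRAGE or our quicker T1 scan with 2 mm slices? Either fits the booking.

What a T1-weighted image reveals depends on its sequence, and good anatomical contrast does not guarantee visible gadolinium leakage. After sonication, openings in macaque deep gray matter can be difficult to spot on MPRAGE and clearer on turbo spin echo imaging with T1-SPACE. Labs get differing results, so that choice calls for a comparison on your own system when you start giving contrast.

Tuesday's scan comes before any sonication or injection, so there is no leakage to miss. You need clear gray-white boundaries and fine sampling in every direction, and MPRAGE provides both. Slices of 2 mm would blur the caudate's borders with the ventricle and internal capsule, making both segmentation and alignment less precise.

Cover the whole head, including any positioning markers, and look for motion before the animal leaves the scanner. Then segment the caudate, register the volume rigidly to the CT, and inspect the fit in all three planes. Go ahead with your usual 0.5 mm MPRAGE.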